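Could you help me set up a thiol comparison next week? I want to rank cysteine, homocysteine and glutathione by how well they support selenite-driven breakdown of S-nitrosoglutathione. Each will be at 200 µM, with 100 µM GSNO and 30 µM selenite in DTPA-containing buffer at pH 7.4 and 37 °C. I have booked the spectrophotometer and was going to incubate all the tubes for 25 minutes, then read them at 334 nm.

Follow each reaction in the instrument from the start. Cysteine should finish within minutes, but secondary products can then restore enough absorbance to suggest that about half the GSNO remains. A 500 nm correction will not fix this, so your fastest thiol could rank poorly at 25 minutes.

1. Take a GSNO-only spectrum, add selenite and then thiol, and acquire full spectra at 30-second intervals for 30 minutes.
2. Graph A = A334 − A500. Give the extent as (A_start − A_min)/A_start and state when the minimum falls. Wherever absorbance recovers, this is a lower bound.
3. Examine the spectra for loss of the 334 nm band and for product growth in uncorrected A480.
4. Rank the thiols by b, fitting A(t) = c + a·exp(−bt) only while the signal declines. Expect cysteine first, then homocysteine, then glutathione.
5. For each thiol, include a 2 µM selenite run, a selenite-free control and a GSNO-free mixture. Use the last only to recognize product absorbance.

Timing depends on the thiol, so locate each minimum separately. Slower mixtures may really be incomplete.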